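Is the material you measure still the material you put aside? Mouse blood left on ice for a couple of hours can lose most of its plasma arginine while ornithine climbs. The enzyme arginase probably keeps converting one amino acid into the other, so the blood needs spinning immediately.

Likewise, during weeks of crystallisation from wet ethanol, a normally stable trifluoromethyl group can become a carboxylic acid. The chemist then collects X-ray data on a different compound. The mechanisms are unrelated, but in both cases reactions continue through an apparently idle interval.

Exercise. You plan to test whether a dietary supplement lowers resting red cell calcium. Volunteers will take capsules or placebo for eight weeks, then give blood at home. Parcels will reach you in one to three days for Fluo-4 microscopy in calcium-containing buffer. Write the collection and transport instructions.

Solution. The parcel, like the ice bucket and the crystallising vial, holds a mixture that is still reacting. Here glucose is consumed and ATP falls, probably undermining the cells' control of calcium. In room-temperature heparin or EDTA, readings can rise, and uneven delivery times could bury a real benefit.

Unlike arginine, this signal can be protected by cooling. Either cold or citrate-phosphate-dextrose-adenine (CPDA) can preserve it for roughly 72 hours, and calcium-binding anticoagulants barely shift fresh values. Fuel and membrane integrity apparently outrank physiological plasma calcium and active pumps.

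Instruct the nurses to fill CPDA tubes to the mark, refrigerate promptly, and ship at 4°C without freezing. As laboratories do not all agree, pilot holds of 24, 48 and 72 hours. Divide each reading by that donor's fresh value, and allow only delays with drift much smaller than the anticipated supplement effect.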